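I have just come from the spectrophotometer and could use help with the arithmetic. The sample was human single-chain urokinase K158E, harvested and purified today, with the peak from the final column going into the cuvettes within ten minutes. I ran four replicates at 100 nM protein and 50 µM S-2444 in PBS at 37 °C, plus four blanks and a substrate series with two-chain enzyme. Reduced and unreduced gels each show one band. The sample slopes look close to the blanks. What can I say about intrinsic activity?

You can analyze these measurements as they stand. K158E gives misleading rates when it has spent days or weeks in neutral buffer, where urokinase itself appears to cut it after residue 158. That is why stocks meant for later sessions are held in 10 mM benzamidine and freed of it just before use. Yours went from harvest to cuvette in a day and was never stored, so adding an inhibitor and removing it again would gain you nothing.

First, fit a straight line to the same early interval of every sample and blank trace. Convert the slopes to molar rates using your path length and the extinction coefficient of p-nitroaniline at your wavelength.

Second, subtract the mean blank rate from the mean sample rate to obtain v. Its standard error is the square root of the sum of the two squared standard errors. This deserves the most care, because with slopes so close together the uncertainty decides what you can claim.

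Third, fit the two-chain series to the Michaelis–Menten equation. Expect kcat near 8.5 per second and KM near 44 µM, but use your own values.

Fourth, calculate f = v / [kcat × E × S / (KM + S)], with E equal to 100 nM and S equal to 50 µM. With the typical constants, the denominator is about 450 nM per second, so every 0.45 nM per second above the blank represents 0.1% of two-chain activity.

Finally, put a 95% confidence interval on f. If it includes zero, say that you detected no significant activity and give the upper end as your limit, which leaves room for very weak intrinsic catalysis. If it excludes zero, report f and its interval as the apparent activity of the fresh preparation. In either case, state the time from purification to assay in your methods.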